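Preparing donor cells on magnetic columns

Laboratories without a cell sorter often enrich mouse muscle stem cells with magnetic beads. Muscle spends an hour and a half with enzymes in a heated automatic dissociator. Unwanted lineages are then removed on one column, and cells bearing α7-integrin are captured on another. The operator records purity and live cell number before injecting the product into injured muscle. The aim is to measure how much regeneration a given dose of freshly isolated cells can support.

A gentle column cannot undo damage sustained upstream. Enzymatic dissociation activates the kinases p38 and JNK, lowering survival and engraftment even in cells that never enter culture. A pure preparation can therefore understate the tissue's regenerative capacity.

Protection must begin at dissection. Use 10 µM SB202190 together with 2.5 µM SP600125, freshly added, in the digestion, red cell lysis, bead labelling, column and collection buffers. One-tenth of these concentrations serves for harvest and centrifuge washes.

Replace the long programme with two gentle 20-minute runs at 37 °C in collagenase A (2 mg/mL) and dispase II (3 mg/mL). Between runs, let the fragments settle, draw the released cells into ice-cold buffer containing both drugs at full strength, and renew the digestion solution. Pool and filter the fractions before labelling.

Evidence for the engraftment benefit is limited, and instruments differ, so validate the procedure against a DMSO control. Phospho-HSP27 and phospho-c-JUN should be lower when digestion ends, while viability and yield per gram should be higher.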